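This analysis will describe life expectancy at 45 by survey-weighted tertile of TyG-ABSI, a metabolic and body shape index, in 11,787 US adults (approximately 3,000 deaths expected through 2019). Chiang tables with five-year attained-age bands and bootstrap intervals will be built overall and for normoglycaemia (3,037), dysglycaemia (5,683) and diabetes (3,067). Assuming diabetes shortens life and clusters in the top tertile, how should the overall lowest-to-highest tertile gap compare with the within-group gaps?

The overall gap will combine two things: the mortality difference between tertiles among people of the same glycaemic status, and the larger share of people with diabetes in the top tertile. Stratifying removes most of the second contribution, so the gaps should narrow.

We considered whether the strata would hold too few deaths for this comparison. Three glucose groups, three tertiles and about nine age bands give roughly 80 cells, averaging 35 to 40 deaths each. Counts will be much lower at young ages and in the less common combinations, such as diabetes in the lowest tertile. However, life expectancy accumulates over all bands, so independent errors partly cancel, and the sparse young bands have low death rates that remove few years. Each table should rest on roughly a hundred to several hundred deaths, giving a standard error of very roughly one to two years. This will widen the within-group bootstrap intervals, but gives little reason to expect a systematic shift in the gaps. We will therefore read the three groups together and avoid ranking them on small differences.

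A gap persisting within groups will indicate that TyG-ABSI carries information about survival beyond glycaemic category. The narrowing will approximately reflect the contribution of glycaemic composition, without establishing causation. Although an individual group could exceed it, the overall lowest-to-highest tertile gap should be larger than the average within-group gap.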